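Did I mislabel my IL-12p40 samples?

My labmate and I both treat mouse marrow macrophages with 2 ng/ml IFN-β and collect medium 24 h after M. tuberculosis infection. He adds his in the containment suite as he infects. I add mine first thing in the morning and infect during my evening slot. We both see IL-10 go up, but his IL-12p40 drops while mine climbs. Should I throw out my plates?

Best answer: Keep them, because timing can reverse this response. IFN-β given around infection suppresses IL-12p40 and TNF-α, whereas an 8–12 h head start enhances them. IL-10 increases either way, so it won't predict IL-12.

The reversal has limited support, so run both schedules on one cell batch with identical washes and a shared infection and harvest. Divide each by its untreated infected control. Across independent repeats, look for his ratio below one and yours above. Receptor knockouts can't substitute for this, since they test endogenous interferon and need a separate prediction.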